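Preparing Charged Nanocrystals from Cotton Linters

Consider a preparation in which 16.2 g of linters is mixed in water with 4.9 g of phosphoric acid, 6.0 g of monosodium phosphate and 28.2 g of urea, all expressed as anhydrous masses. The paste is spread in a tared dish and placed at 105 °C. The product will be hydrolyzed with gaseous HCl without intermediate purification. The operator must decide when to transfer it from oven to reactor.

Keep the dish in the ventilated oven until its mass has almost stopped falling, which takes roughly two to three days. Dryness is reached much earlier and is an unsafe endpoint, since incompletely cured cellulose turns irreversibly black within moments of meeting HCl gas at room temperature. Appearance is equally unreliable. A white cake may be unfinished, while a finished one may be lightly browned.

Weigh at intervals and plot the fraction of initial dry solids remaining. Its approximate limit is:

Final fraction ≈ 1 − (urea mass / initial dry solids)

Here this is 1 − 28.2/55.3, or 0.49, and retained ammonia raises it slightly. After water evaporates, urea decomposition produces a linear fall lasting about a day and a half. Labile products need most of another day. These times come from one formulation, so follow the curve for each loading. Heating far beyond the plateau acidifies and browns the product.

Blend the solid, allow about 6% moisture uptake, and test a small portion in the gas, since neither the blackening mechanism nor its residue threshold is established. Blackening calls for further curing of the remainder.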